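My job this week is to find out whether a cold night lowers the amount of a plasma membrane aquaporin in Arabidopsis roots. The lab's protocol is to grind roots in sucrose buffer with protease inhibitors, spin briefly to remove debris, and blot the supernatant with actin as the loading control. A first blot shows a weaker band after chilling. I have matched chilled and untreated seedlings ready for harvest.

The usual course would be to repeat that blot and average the ratios, but every repeat would share the same flaw. The buffer has no detergent, so the debris can include plasma membrane. If chilling makes more aquaporin sediment, I will see a loss whether or not one occurred, and actin will not correct it. I need the total and the pellet.

1. I will extract matched roots directly in SDS sample buffer and blot them without clearing. This is my abundance measurement. I will warm the samples gently, since boiling can aggregate aquaporins.
2. I will grind a second set without detergent, save some input, and immediately spin the rest as usual, recording the g-force.
3. I will resuspend each pellet to the volume of its supernatant, denature both in sample buffer, and load equal volumes. Equal protein masses would distort the proportions.
4. From the pellet signal P and supernatant signal S, I will calculate p = P/(P + S) for each condition. P + S should approximate the equivalent input.
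5. Provided actin partitions alike in both conditions, I will check that the chilled-to-control ratios satisfy: supernatant ratio = total ratio × (1 − p_chilled)/(1 − p_control).

A higher p with an undiminished total would mean redistribution. A lower total with unchanged p would mean reduced abundance, and I could find both changes together. I will pursue transcription or degradation only if the total moves.

If p shifts, I will image the protein against a membrane marker and check that grinding was comparable, since aggregates and unbroken tissue also sediment. Faster successive spins, with matched volumes and compartment markers, could resolve smaller membranes.

I do not know how large this effect is in roots, so I will measure p in independent preparations. If it is negligible or equal across conditions, the existing protocol is adequate.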